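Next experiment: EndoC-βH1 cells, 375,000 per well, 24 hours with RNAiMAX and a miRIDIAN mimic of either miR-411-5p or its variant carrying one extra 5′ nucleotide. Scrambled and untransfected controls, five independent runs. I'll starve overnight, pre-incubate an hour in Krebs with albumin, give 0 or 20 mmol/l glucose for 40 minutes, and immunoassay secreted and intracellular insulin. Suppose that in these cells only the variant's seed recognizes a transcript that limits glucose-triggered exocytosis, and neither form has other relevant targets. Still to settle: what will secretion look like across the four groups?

One extra nucleotide at the 5′ end shifts the seed by one position, so I can see how the two forms would recognize different targets. Here only the variant represses a brake on glucose-triggered exocytosis, which should increase stimulated release.

I do wonder whether transfection will keep two such similar RNAs distinct. These mimics are synthetic mature duplexes, designed to favour loading of the intended strand, so they bypass the Drosha and Dicer cuts that generate most 5′ variation. Argonaute then anchors and protects the 5′ end. To erase the contrast, much of the variant would have to lose exactly one nucleotide, or the standard form gain one, and neither is likely. A qPCR assay might confuse the forms, but that would not mean the cells do. Endogenous miR-411 is a background shared by all groups.

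I also ask whether there is enough time for the target protein to fall. A very stable protein would blunt the effect, but 24 hours, plus the overnight starvation if that follows, is a reasonable window for many targets. Nothing here suggests unusual stability, so I treat this as uncertainty about magnitude. I am assuming the starvation uses the usual low-glucose medium, which should preserve the glucose response.

I expect all four groups to secrete similarly low amounts at 0 mmol/l glucose. At 20 mmol/l, untransfected, scrambled and standard miR-411-5p cells should rise by about the same amount, perhaps roughly two- to threefold, while the variant group should rise further and have the highest stimulation index. Intracellular insulin should be broadly similar, since only a small fraction is released in 40 minutes, so the variant's advantage should remain after normalizing to content. The key comparisons are variant against scrambled and against the standard mimic at high glucose.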